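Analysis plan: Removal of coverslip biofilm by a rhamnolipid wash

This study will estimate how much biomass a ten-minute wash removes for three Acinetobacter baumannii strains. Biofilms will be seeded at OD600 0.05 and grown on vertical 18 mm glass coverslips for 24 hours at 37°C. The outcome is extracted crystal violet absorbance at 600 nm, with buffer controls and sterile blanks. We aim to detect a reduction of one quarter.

All starters for the main experiment will be grown without agitation. Specifying inoculum density alone is insufficient, because the effect of starter handling survives dilution. Shaken starters produce considerably thinner biofilm, in which a modest reduction is more easily lost in background noise.

Fresh colonies will be incubated statically in low-salt LB for 24 hours at 37°C, with vessel and volume fixed and reported. Cultures will be mixed only at harvest and diluted at once into the assay, without further subculture.

The direction of the starter effect is more certain than its magnitude, so each strain will undergo a pilot with at least three independent cultures per condition, matched for age and starting OD. Gain will be calculated as (static signal − blank)/(shaken signal − blank). We will proceed when scatter among static replicates is small relative to a one-quarter reduction. Weak controls will prompt a review of starter handling before any change of strain or incubation time.

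The fraction removed will be 1 − (washed − blank)/(buffer − blank), with both coverslips drawn from the same static starter. Conclusions will concern stained biomass only.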